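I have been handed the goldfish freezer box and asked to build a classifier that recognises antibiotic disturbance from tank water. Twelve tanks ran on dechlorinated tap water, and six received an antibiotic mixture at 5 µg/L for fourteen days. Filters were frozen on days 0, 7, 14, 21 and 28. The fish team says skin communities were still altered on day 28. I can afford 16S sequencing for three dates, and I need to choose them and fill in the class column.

The skin result tempts me to call everything after dosing disturbed. But water can look ordinary within a week of washout, plausibly because exchange removes both drug and suspended bacteria. At low doses, its shift can also take two weeks to become clear. If I call days 14 and 28 positive, half my positives could resemble controls, inviting false alarms and a model that memorises tanks. The water has to earn its own label.

1. I will keep every filter and sequence day 14 first, treated and control, because it offers the likeliest contrast.
2. I will add day 0, then day 21 to test fading. Day 7 would be my choice if early detection mattered more.
3. I will reserve two tanks per group for testing. Baselines and controls are undisturbed. Treated day 14 becomes disturbed once confirmed, day 21 is provisionally "no detectable disturbance", and day 7 would be uncertain. Exposure history gets a separate column.
4. Using training tanks only, I will calculate Bray–Curtis dissimilarities at equal read depth and run PERMANOVA within each date, permuting whole tanks. Controls must come from the same day because untreated tanks drift too.
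5. I will compare treated-to-control distances with control-to-control and baseline distances. Day 21 becomes disturbed only if excess divergence remains. Ambiguous sets stay out of training.
6. I will check that scores in the reserved tanks rise with exposure and fall afterwards.

I also need to read R², the treatment sum of squares divided by the total. Chance alone averages 1/(n−1), or about 0.14 for my eight training tanks. Keeping four per group matters, since three could never give p below 0.1.

The evidence for these timings is thin, and low power can hide a lingering shift, so my own comparisons decide. Ordinary-looking water will not tell me that the goldfish have recovered.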